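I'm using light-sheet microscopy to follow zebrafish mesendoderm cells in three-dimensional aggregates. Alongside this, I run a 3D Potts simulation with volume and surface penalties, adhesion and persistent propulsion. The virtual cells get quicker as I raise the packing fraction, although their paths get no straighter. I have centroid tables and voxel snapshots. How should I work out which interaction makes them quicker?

A quick parameter screen could credit adhesion for motion that real cells cannot perform. Volume and surface penalties do not guarantee connected voxels, so driven cells may crumble and seep through each other. Your extra speed without straighter paths fits that possibility, and centroid tables would conceal it.

First, colour the snapshots by cell identity. Count connected components in the full volume, respecting periodic faces, and graph the proportion of split cells against packing.

Then do the essential test: repeat all packing fractions with connectivity enforced and otherwise identical settings. The slope may change sign.

Because this forbids some updates, verify that solitary cells still crawl realistically, and recalibrate if they do not. The vulnerable parameter range is unknown, so try several plausible propulsion and contact strengths.

If keeping cells whole abolishes the acceleration, regard it as numerical. Otherwise, switch off interactions individually, and compare both speed and directional persistence with your light-sheet tracks, excluding equilibration and sampling slowly enough to suppress voxel jitter.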